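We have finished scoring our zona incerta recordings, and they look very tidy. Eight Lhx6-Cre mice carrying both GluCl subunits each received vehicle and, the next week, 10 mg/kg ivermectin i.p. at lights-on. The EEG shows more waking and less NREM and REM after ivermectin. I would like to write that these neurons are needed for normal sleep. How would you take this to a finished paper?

Mice without functional GluCl can show exactly that pattern after 10 mg/kg ivermectin, so your comparison supports no claim about the neurons, however tentative. Report the resemblance, then repeat alongside β-only controls. Begin at 5 mg/kg, which can silence cells while sparing control sleep; half that may be ineffective. Evidence for this narrow range is sparse, so verify both silencing and undisturbed control sleep yourself. Subtract the controls' ivermectin-minus-vehicle difference from that of your two-subunit mice, and rest the paper on the group × treatment interaction.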